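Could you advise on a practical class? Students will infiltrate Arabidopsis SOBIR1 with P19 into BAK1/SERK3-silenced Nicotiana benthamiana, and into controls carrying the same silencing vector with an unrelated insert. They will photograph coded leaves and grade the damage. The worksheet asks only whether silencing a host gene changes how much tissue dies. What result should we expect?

Most people would worry that the silencing vector itself affects the leaves, but your controls carry it too.

I also paused over the depletion of an entire protein, since that takes away all its contributions and can make any one look too important. Here, BAK1 silencing lowers SOBIR1 abundance, although disabling SOBIR1's kinase raises it. Anyone claiming a specific signalling role would need dominant-negative BAK1 and phosphorylation measured per unit of receptor.

Your worksheet, however, assigns no mechanism. Receptor levels may well fall, but whether tissue survives through having less receptor or less active receptor, silencing has changed how much dies. Run the class as planned, and expect less cell death in the silenced plants.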